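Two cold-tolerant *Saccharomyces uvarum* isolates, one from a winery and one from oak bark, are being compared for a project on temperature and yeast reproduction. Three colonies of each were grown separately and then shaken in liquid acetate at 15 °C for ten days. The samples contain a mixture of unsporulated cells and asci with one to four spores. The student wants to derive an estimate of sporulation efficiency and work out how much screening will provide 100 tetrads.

Each cell in a flask either remains unsporulated or becomes an ascus. The proportions reflect the isolate, the temperature and the culture procedure, so first ask whether the procedure is likely to hide the ability being measured.

That happens near the upper temperature limit, around 30 °C for *S. uvarum*, where liquid cultures can almost fail although plates sporulate well. These flasks were held at 15 °C. At that temperature the two methods can be expected to perform similarly, so the existing samples can be scored in the ordinary way.

1. Mix each sample well so that the microscope field represents the flask. Score within three days of ending incubation, and leave the asci undigested so that each remains one object.

2. Count at least 200 objects twice. Let U be the number of unsporulated cells, A the number of asci of any kind, and T the number of those asci with four spores.

3. Each ascus came from one cell, regardless of how many spores it holds. The sample therefore represents A + U cells, and sporulation efficiency is A / (A + U).

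4. Only complete asci supply tetrads. The chance that a randomly chosen object is useful is thus f = T / (A + U).

5. Screening N objects gives Nf tetrads on average. Setting this equal to 100 gives N = 100/f. If f were one quarter, for example, the student would expect to screen 400 objects and should allow some extra for chance.

6. Average the duplicate counts within each flask, then calculate the mean and spread across the three flasks for each isolate. The independent colonies are the replicates, because recounting a flask only improves the estimate for that flask.

Report the comparison as sporulation after ten days in liquid acetate at 15 °C.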